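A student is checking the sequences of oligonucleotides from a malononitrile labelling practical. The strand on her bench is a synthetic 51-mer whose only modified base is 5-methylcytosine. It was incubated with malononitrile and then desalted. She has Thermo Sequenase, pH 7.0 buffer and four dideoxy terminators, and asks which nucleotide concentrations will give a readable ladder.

The usual choice is a balanced dNTP mix, whose weakness appears when a template carries the malononitrile adduct of 5-formylcytosine. Whether that matters here follows from how bands form.

Each band represents strands that ended at one position, through either termination or pausing. Opposite that adduct at pH 7.0, A and G compete, and A insertion makes the enzyme pause. Their rates scale roughly as 1.7[dATP] and [dGTP], using a factor from KlenTaq. Dividing the A rate by the total gives 1.7[dATP]/(1.7[dATP] + [dGTP]), or about 60% for a balanced mix. Such templates benefit from 37.5 µM dATP and 150 µM dGTP.

That argument requires an adduct, and forming one requires an aldehyde. Her strand contains 5-methylcytosine, which has no formyl group for malononitrile to condense with. It still pairs normally with G, so this source of pausing is absent.

She should use her ordinary balanced mix and standard terminator ratios, run the four lanes and read upwards from the shortest band. The methylated position will appear in the ddGTP lane, like any template C.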